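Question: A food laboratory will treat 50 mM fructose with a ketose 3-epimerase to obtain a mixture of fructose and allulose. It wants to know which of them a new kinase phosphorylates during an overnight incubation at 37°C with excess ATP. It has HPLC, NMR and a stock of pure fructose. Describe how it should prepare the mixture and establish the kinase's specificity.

Model answer: The second reaction is interpretable only if the first has stopped. Procedures that stop an activity often just lower it, and a responsive assay magnifies the rest. An overexpressed receptor described as uncoupled can still give a sizeable calcium signal, probably because cells amplify the little that works.

Here the long incubation provides the magnification. Surviving epimerase would replace whichever sugar the kinase removed, at the other's expense, so a specific kinase would appear to use both.

Ultrafiltration, the usual choice, can leave such activity, though this particular enzyme might be fully retained. The laboratory should add fresh fructose to filtrate, incubate overnight without kinase, and look for additional allulose. If any forms, it should try another removal method and repeat the test. It should also give the kinase pure fructose directly. Finally, it should identify the sugar phosphates by NMR, assigning specificity from products made in demonstrably epimerase-free reactions instead of from sugar loss.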